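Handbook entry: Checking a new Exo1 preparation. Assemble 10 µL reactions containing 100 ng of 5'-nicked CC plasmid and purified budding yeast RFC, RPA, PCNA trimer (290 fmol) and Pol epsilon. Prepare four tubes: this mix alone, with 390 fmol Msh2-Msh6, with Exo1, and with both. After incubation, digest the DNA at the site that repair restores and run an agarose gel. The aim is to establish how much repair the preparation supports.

1. Check the polymerase, because it determines how the controls behave. Abundant Pol delta restores the site by strand displacement, and a slight excess of Msh2-Msh6 over PCNA nearly eliminates that signal through its PCNA interaction. This mix uses Pol epsilon, which does not displace strands. There is no such signal to lose, so ordinary background correction applies.

2. Calculate the cut fraction in each lane as the summed product bands divided by total DNA. This corrects for uneven loading.

3. Inspect the two tubes lacking Exo1. Both should be nearly blank, because neither can remove the mispaired strand. Appreciable cutting calls for a check of substrate purity and contaminating nuclease.

4. Subtract the mix-only fraction from the complete reaction. Any trace of already cuttable plasmid is common to every tube, so it is a fair blank.

5. Compare the complete reaction with the Exo1-only tube, which shows how much product depends on Msh2-Msh6.

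6. Confirm both expected fragment sizes and report the corrected yield. No PCNA titration is needed to explain the empty controls.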